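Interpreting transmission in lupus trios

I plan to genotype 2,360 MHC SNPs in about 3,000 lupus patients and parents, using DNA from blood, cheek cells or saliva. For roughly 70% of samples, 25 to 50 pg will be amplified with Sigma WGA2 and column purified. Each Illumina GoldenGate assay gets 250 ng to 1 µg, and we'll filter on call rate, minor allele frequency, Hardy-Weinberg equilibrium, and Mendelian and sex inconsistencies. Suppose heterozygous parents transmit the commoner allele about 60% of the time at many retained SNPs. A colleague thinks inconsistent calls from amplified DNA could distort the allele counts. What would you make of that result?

A diploid cell contains about 6.6 pg of DNA, so 25 to 50 pg supplies only four to eight copies of each allele, far below the roughly 10 ng intended for WGA2. Sampling, fragmentation and incomplete library conversion will often lose or badly underrepresent one allele. Loading a microgram of product cannot restore it, so heterozygotes will be called as homozygotes.

Even random dropout produces directional bias. Where allele a is uncommon, most informative matings are Aa by AA. An Aa child miscalled AA passes the Mendelian check and counts as a transmission of the common allele, whereas one miscalled aa is discarded. If a quarter of heterozygous children are miscalled, equally in each direction, 100 transmissions yield about 56 common and 38 rare alleles, or 60%. That error rate is large but plausible here. As a rough illustration, six copies with a 30% chance each of being amplified leave a given allele missing 12% of the time, so over a fifth of heterozygotes lose one or the other. Mendelian and Hardy-Weinberg filters should reject many SNPs at such rates, but they are weaker at lower allele frequencies, and the survivors come from the same depleted templates.

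Real association is the competing explanation, since lupus risk haplotypes extend across much of the MHC. However, it should follow particular haplotypes and favour minor alleles at many of their tagging SNPs. It accounts less well for a broad 60% excess that tracks whichever allele is commoner.

The result is therefore most likely an artefact of allele dropout, as the colleague suspects. The excess should shrink in wholly unamplified trios, while amplified samples should show reduced heterozygosity and more Mendelian errors before filtering. The remedy is to use native DNA or amplify at least 10 ng, checking concordance in paired samples before interpreting transmission.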